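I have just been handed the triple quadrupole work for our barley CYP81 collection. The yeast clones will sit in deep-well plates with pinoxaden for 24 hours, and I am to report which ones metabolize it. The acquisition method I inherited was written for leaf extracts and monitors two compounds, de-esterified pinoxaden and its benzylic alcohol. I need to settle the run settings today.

This method records only what I list, so I must predict the product now. Over a day in yeast, the alcohol can drain irreversibly into the carboxylic acid despite the cells' reductases, and active clones would then read blank. I will make the acid my main target, using precursor m/z 347.2, and also cover the aldehyde at 331.2 and alcohol at 333.2. I will choose fragments from product-ion scans and require signals above the empty-vector wells. Cells can miss real activity, so blank clones get a microsomal assay before I call them inactive.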